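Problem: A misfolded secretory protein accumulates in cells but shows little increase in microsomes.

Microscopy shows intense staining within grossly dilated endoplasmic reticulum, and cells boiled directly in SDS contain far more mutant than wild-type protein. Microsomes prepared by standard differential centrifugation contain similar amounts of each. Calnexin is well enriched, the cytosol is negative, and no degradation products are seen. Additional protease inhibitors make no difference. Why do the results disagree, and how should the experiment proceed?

The mutant protein is most likely being discarded in the early pellets. Dilated ER packed with aggregated protein can form large, dense structures that sediment with nuclei or mitochondria. The microsomes therefore come mainly from unaffected ER. Calnexin enrichment shows that this fraction contains ER, but says nothing about how much was lost. The negative cytosol argues against leakage, and the inhibitor result against proteolysis.

Repeat the fractionation, retaining the homogenate, the 1,000 g, 10,000 g and 100,000 g pellets, and the final supernatant. Solubilize each directly in hot, reducing SDS buffer, shear the DNA, and blot equal cell equivalents for the protein, calnexin and BiP. The fractions should add up to the input, with the excess mutant in an early pellet. Immunostaining that pellet will distinguish dilated ER from unbroken cells.

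If recovery falls short, suspect incomplete solubilization. Check the wells and stacking gel, and extract with SDS plus 8 M urea without boiling.

Thereafter, quantify accumulation in whole cell SDS lysates, and isolate the affected ER, if needed, by density gradient from the pellet that contains it.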